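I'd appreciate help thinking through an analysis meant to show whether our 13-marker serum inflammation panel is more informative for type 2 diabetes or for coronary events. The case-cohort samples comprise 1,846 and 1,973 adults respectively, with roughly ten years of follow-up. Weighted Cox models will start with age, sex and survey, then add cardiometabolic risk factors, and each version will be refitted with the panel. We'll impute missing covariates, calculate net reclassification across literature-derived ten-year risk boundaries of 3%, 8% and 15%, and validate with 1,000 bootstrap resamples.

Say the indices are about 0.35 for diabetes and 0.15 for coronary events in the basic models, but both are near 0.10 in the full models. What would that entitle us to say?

If this comparison proved wrong despite clean validation, I would look first at something every bootstrap resample inherits, namely the risk boundaries. A categorical index counts only crossings, so an outcome whose predicted risks cluster near 3%, 8% and 15% gets more opportunities to score. To create 0.35 versus 0.15 from equally useful information, though, the two risk distributions would have to sit quite differently against those lines. Ten-year risks of both diseases in a general adult cohort are typically several percent to around ten percent, and your three boundaries span that range. They could move the indices by a few hundredths or somewhat more, but are unlikely to create that whole gap. A shifted set of boundaries and the change in AUC would show this cheaply.

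The other inherited step is converting the Cox models to absolute risks. Ignoring the oversampling of cases would inflate those risks and misplace people in every resample. Your weighting addresses this, provided it carries through to the baseline hazard and reclassification counts, so I see little reason to suspect it. Mean predicted risk should match the cohort's incidence.

I would therefore take the pattern largely at face value. You could say that, beyond age, sex and survey, the panel improves classification more for diabetes than for coronary events, subject to the bootstrap interval for that difference, resampling shared participants together. Once cardiometabolic factors are included, it adds a modest and similar amount for both at these boundaries. The larger fall for diabetes suggests that much of its initial advantage overlaps with conventional factors such as adiposity, while age and sex already do more of the work for coronary events. You could not claim that the panel is more informative for diabetes beyond standard risk assessment, nor do two estimates near 0.10 establish exact equivalence or clinical benefit.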